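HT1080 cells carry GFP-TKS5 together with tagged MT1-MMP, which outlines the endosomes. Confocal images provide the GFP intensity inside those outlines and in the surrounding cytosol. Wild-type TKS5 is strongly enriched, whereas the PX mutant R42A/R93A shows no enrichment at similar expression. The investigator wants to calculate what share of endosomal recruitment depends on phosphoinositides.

Define enrichment from background-subtracted intensities as E = endosome/cytosol − 1. A domain can be retained by lipid binding, L, and protein association, P, so write E(L,P), with 1 meaning intact and 0 meaning lost.

The fraction depending on lipid binding is then:

f = 1 − E(0,1)/E(1,1).

R42A/R93A loses both activities and therefore supplies E(0,0). Inserting that value gives f near 1 however little lipids matter.

We need a mutant that changes L alone. Finding one requires assaying single substitutions for both lipid binding and partner co-immunoprecipitation, in full-length protein and the isolated domain. The marker, MT1-MMP, counts as a partner.

R42A lacks detectable lipid binding but retains that association, approximating E(0,1). Its recruitment falls only slightly, so expect a small f. R93A retains most lipid binding but loses association and recruitment, putting E(1,0) near zero.

Because P also depends on partner abundance, hold MT1-MMP constant and apply f only to that expression level. Because lipid strips can miss residual binding, check f independently by imaging wild type through 15 minutes of PI3P depletion with 6 µM SAR405.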